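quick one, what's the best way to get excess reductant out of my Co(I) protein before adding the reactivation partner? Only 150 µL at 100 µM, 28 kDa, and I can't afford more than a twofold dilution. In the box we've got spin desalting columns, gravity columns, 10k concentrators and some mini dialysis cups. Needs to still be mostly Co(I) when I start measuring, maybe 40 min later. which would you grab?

Grab a spin desalting column, 7k cutoff or similar. It takes about two minutes and barely dilutes the sample. A gravity column would probably exceed your twofold limit, and concentrators and dialysis are too slow.

Check the load range, because many 0.5 mL columns top out around 130 µL. If yours do, split the sample into two 75 µL loads. Wash three or four times with anaerobic assay buffer, load onto the centre of the bed, and spin inside the box at the maker's setting, usually 1,000 to 1,500 g for two minutes.

If that buffer is Tris, use 50 mM sodium phosphate, 100 mM NaCl, pH 7.5 instead, provided your partner and any required metals tolerate it. Tris can speed Co(I) decay to Co(II) even without oxygen, enough to matter over 40 minutes, though this may not hold for every protein.

The main threat is oxygen in the resin and plastic, so ideally equilibrate the columns in the box overnight. If you need them today, wash with buffer containing a little of your reductant, then rinse it out thoroughly. Co(I) can decay once the reductant is gone, so spend your 40 minutes setting up and desalt last, keeping the protein cold, capped and dark.

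Take a quick spectrum just before adding the partner: you want a strong 390 nm band with little Co(II) near 475 nm. Run a no-partner control in the same buffer for background decay, too. One pass typically removes about 95% of small molecules, so if leftover reductant would still matter, use a second fresh column and accept a little more protein loss.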